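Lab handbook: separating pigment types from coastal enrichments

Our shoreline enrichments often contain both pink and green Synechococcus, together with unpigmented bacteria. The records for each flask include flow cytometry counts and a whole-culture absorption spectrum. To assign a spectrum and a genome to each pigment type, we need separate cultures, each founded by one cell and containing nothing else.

1. Passage during exponential growth until heterotrophs are below 50%, preferably 10%, so that more spots start clean. Confirm that both colors persist.
2. Pour 0.3% low-melting-point seawater agarose containing Pro99 nutrients, 1 mM fresh sulfite, 6 mM bicarbonate and 100,000 live Henriciella cells/mL, added at 35°C. Isolated cyanobacteria often need helpers, so plain liquid dilution recovers few.
3. Overlay a 0.2 µm polyethersulfone filter just before spotting. It passes chemicals while keeping colonies out of the agar, where bacteria probably swim to them in pour plates.
4. Apply 10 µL drops at 500, 250 and 125 cyanobacteria/mL, so that the sparsest receive about one cell.
5. Dry completely in a laminar flow hood for 30–60 minutes. Wet spots let contaminants spread and multiply.
6. Incubate sealed and upright for four to six weeks, then count colonies. Counts matching the input support single-cell origin.
7. Pick many colonies of each color from the sparsest spots. Some will be contaminated, so screen with marine broth and SYBR staining. Not every strain grows this way, so try another helper if a color is missing.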